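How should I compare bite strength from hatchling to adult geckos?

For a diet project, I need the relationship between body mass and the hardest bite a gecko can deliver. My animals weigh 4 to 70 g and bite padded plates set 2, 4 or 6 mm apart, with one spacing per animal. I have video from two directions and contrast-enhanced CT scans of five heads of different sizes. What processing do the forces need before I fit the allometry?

The key job is finding the best gape for each size of gecko. Hatchlings open wider on your plates, but their optimum could be wider too. If adults are actually further from theirs, a pooled curve would boost the wrong animals and flatten a slope that should steepen.

First divide each force by the cosine of its misalignment with the sensor, multiply by contact out-lever over tip out-lever, and correct any differences in sensor leverage.

Then rotate each scanned jaw digitally to model how fibre length, pennation and in-lever set force at each gape, taking muscle stress and force-length shape from a close relative. Use nonlinear least squares to fit the angle of optimal fibre length separately for each scan, ideally with eight or more geckos within about 25% of that specimen's mass. Regress those angles on mass.

Finally, calculate peak force as standardised force divided by f, where f is the fraction of maximum predicted for that mass and gape, and fit your allometry.

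The evidence for a moving optimum comes from one ant species, so check that any gecko trend survives removing your sparsest classes.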